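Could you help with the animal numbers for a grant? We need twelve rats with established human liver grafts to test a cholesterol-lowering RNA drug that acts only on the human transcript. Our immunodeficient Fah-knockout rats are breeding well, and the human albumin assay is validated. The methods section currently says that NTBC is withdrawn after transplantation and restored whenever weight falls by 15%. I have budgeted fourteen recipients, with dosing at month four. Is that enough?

Any number calculated from that methods section would overstate your yield, because you could have almost no survivors by month four. Rats off NTBC die in around ten days, and their weight gives no dependable warning of liver damage.

Rewrite the regimen first. Maintain them on 5 mg/L, and give retrorsine at 30 mg/kg intraperitoneally two weeks before infusing 2.5 million hepatocytes portally. From the week before infusion onward, repeat 7 days at 0.2 mg/L and 4 days at 5 mg/L on preset dates. Illness or weight loss may shorten an injury phase, but nothing should lengthen it. Two extra days per cycle can cost half the cohort.

Then calculate recipients as 12 divided by the product of the surviving fraction and the well-engrafted fraction. Assuming three quarters for each gives 22 rats. Move dosing to about month seven, when good grafts may occupy roughly 30% of the liver.

These planning figures rest on little evidence, so also budget an untransplanted pilot to check dose and phase length against survival, enzymes and fibrosis.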